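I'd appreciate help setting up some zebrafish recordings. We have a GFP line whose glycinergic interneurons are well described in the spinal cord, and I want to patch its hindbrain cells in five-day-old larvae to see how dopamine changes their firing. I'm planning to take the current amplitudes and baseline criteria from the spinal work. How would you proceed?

Your reference values are spinal, but your targets are in the hindbrain. In young mice, the G42 reporter labels fast-spiking cells in neocortex and adapting, high-resistance cells in anterior piriform cortex, so check for a regional mismatch in your fish too.

Before applying dopamine, patch about five labeled cells at each site, in the same preparations where possible. Compare input resistance, spike width and maximum rate. If both match the literature, keep your settings. If neither does, check technique, age and line. If only hindbrain differs, use your hindbrain measurements and stain for glycine.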